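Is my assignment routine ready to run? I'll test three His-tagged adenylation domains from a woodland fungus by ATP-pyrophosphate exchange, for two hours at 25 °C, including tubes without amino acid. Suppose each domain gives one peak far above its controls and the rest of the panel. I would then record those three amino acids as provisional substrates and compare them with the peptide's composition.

Best answer: Many people would fret about amino acids carried over from purification, but your tubes without added substrate would expose that background.

What made me pause was your reliance on a readout that asks for more than the activity itself. Readouts like that can miss real positives. Exchange needs adenylation to reverse, and a functional domain can give nothing, probably because its reaction is effectively irreversible. Such a domain needs rescreening by hydroxylamine trapping before anyone blames the protein or the panel.

For that mistake to happen, though, there must be a silent domain, and your scenario has none. Each peak shows that the enzyme has run in both directions, and clear exchange profiles need no trapping. Go ahead. Subtract the blanks, express each domain's net counts as percentages of its highest, provisionally assign the top amino acid and make your comparison with the peptide.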